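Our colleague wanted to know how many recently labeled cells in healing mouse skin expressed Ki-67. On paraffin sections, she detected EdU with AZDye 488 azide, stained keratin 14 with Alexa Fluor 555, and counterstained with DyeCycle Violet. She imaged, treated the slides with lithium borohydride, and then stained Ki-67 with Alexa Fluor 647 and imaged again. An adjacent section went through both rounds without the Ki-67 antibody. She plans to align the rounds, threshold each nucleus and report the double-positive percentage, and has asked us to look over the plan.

Her plan is sound, and she can go ahead.

Counts of this kind go wrong when a marker stained after the click shares the EdU channel. In paraffin sections, clicked AZDye 488 stays bright through borohydride, so a later green nuclear stain appears positive wherever there is EdU. Her Ki-67, however, was detected with Alexa Fluor 647. That far-red channel is well separated from EdU and held no stain in the first round. Whatever green signal remains has no bearing on the Ki-67 calls.

The ordinary analysis applies:

1. Register the second round to the first using DyeCycle Violet, which survives the treatment. Inspect the overlay, particularly at the wound edge, and exclude folded or lifted tissue.
2. Segment nuclei on the DNA image, and use keratin 14 to select the epithelial region of interest.
3. For each nucleus, measure background-subtracted EdU intensity in the first round and Ki-67 intensity in the second.
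4. Set the EdU threshold above the unlabeled nuclei. Set the Ki-67 threshold using the section she already processed without that antibody, and apply the same rules to every animal.
5. Calculate the percentage as 100 × (nuclei positive for both EdU and Ki-67) / (all EdU-positive nuclei).
6. Summarize by mouse, and state the interval between EdU administration and collection, because the answer depends on timing as well as staining sensitivity.

She can read the result in the usual way, as the share of labeled cells with detectable Ki-67 at collection. A high value would not point to leftover EdU fluorescence in this design. There is no reason to reorder the staining, add bleaching steps or use more sections, since the images in hand answer her question.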